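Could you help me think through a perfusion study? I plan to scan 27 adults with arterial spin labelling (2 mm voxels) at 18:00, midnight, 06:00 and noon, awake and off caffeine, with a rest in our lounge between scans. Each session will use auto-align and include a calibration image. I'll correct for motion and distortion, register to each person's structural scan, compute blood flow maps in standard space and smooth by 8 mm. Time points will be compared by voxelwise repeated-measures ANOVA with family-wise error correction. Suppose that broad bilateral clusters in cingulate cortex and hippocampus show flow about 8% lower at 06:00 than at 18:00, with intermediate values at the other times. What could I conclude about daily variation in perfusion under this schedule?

Your signal starts as blood water labelled in the neck, and some label decays or is still in the arteries when you image. Changes in haematocrit alter blood T1, but a daily shift of one or two points would move estimated flow by only roughly 1 to 2%. Later arrival at 06:00 could also lose signal, but with a usual post-labelling delay of around 1.8 to 2 seconds, most label should have reached these regions in healthy adults. Slower arrival would probably accompany a real fall in flow and at most modestly alter its size. Once the label is in tissue, each session's calibration image removes most scanner gain and coil sensitivity differences.

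The signal then gets divided among voxels and resampled. If head position differed systematically at 06:00, interpolation could mix grey matter signal with white matter or CSF differently, particularly around the hippocampus. However, auto-align keeps the grid nearly fixed relative to the brain, and each session is registered to the same structural scan. Interpolation mostly moves signal between neighbouring 2 mm voxels, a blur that is small beside your 8 mm smoothing. To produce your result, it would have to remove 8% across broad bilateral regions at the same hour across participants. Residual errors should be much smaller and mostly appear as paired gains and losses along tissue edges.

You could reasonably conclude that resting perfusion in cingulate cortex and hippocampus varies across this schedule, and is about 8% lower at 06:00 than at 18:00, the lowest and highest of your four sampled times. That describes people kept awake and off caffeine, so it combines clock time with time awake and the accompanying physiology. Partial recovery by noon would fit a daily rhythm better than a simple decline with sleep loss, although isolating an endogenous circadian component would need a different protocol.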